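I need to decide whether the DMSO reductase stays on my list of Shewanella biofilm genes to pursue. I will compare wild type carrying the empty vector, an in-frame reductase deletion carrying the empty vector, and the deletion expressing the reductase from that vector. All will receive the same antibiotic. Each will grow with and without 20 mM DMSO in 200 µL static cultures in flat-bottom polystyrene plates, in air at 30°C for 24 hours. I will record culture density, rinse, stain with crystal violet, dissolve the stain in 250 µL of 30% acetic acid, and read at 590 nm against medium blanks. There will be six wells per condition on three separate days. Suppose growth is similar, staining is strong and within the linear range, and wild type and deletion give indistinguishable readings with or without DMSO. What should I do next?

Strong staining within the linear range means that neither a weak signal nor saturation is hiding a difference. Similar growth makes it unlikely that cell number is compensating for poorer attachment, and the shared vector and antibiotic treat the strains alike. With six wells on each of three days, I would believe that the deletion has little effect on the total stained material in a well.

Would the reductase have had anything to do in air? Shewanella uses DMSO when oxygen is scarce, but a dense, unshaken culture several millimetres deep can consume oxygen faster than it diffuses down. The bottom is therefore likely to become oxygen-poor while the surface stays aerated. The enzyme could well be working, but mainly in one part of the well.

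That matters because biofilm can form both on the floor and as a ring at the air-liquid boundary. My 250 µL of acetic acid reaches above the original culture line, dissolving stain from both into a single reading. Cells in the ring have oxygen and should have little need for the reductase, whereas cells on the floor might depend on it. If the ring supplies most of the stain, even a large loss below could disappear into ordinary variation. If mutant cells instead gather nearer the oxygen, a heavier ring could offset a thinner floor. Either would give matching totals despite a real biofilm phenotype, and the complemented strain cannot expose a difference that the measurement has already erased. I have no evidence that this happens, but it is where I would expect this particular enzyme to act.

I will keep the gene on the list for one more experiment, using the same strains with and without DMSO and imaging the floor and ring separately before dissolving the stain. A DMSO-dependent difference that complementation reverses would justify pursuing it. I cannot confidently predict that outcome, and if both locations match, I will drop it as a priority for these growth conditions.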